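A flat nitric oxide signal from retinal pigment cells under red light might suggest that more wells are needed. If they sit in buffer without fuel, however, there is no detectable response to sharpen. Adding pyruvate brings one out, possibly by supporting respiration.

Nor will extra plates show fly larvae avoiding *Erwinia*-tainted yeast on plain agarose. They leave when the food rests on nutrient agar, probably because fed bacteria make repellents. Both assays give repeatable negatives when undernourished.

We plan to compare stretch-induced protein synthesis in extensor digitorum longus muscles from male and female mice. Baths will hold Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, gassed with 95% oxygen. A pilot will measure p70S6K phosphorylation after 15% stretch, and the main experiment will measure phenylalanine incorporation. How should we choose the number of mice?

The plan demands extra work from cells on reduced rations. If some ingredient limits that work, replication only measures the limit more precisely.

| Part | Retinal cells | Larval assay | Muscle |
|---|---|---|---|
| Lean setting | Bare buffer | Agarose | Krebs-Henseleit |
| Hidden response | Nitric oxide rise | Escape | Extra synthesis |
| False verdict | Light is inert | Larvae don't care | Neither sex responds |

The muscle adds a complication, which is that the pilot can look excellent. Even with those supplements, this buffer allows stretch to activate mTOR without detectably increasing synthesis, so phosphorylation establishes neither the medium's adequacy nor the sample size.

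Move both pilot and main experiment into 25 mM glucose DMEM, since the ingredient that matters is unknown. Measure incorporation in the pilot, confirm that stretch raises it, and calculate animal numbers from that effect and its variance.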